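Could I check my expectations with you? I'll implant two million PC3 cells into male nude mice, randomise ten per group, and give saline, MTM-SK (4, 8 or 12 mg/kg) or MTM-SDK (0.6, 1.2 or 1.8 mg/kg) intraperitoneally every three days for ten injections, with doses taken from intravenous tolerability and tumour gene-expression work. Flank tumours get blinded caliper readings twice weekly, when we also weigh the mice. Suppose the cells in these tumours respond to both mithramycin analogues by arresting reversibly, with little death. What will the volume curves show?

Calipers measure the whole lump: dividing cells, arrested cells, stroma, fluid and necrotic material. An arrested cell still takes up space, so without much death there is little reason for a tumour to shrink. If the drugs did nothing, the treated curves would simply follow saline upwards. Your signal is therefore a difference in growth rate.

One concern is the change from intravenous to intraperitoneal dosing, which can alter peak concentration, total exposure and local tolerability. Your supposition already grants enough exposure to arrest cells, so the remaining question is how much of each three-day interval they stay arrested. Arrest for one day in three would cut the growth rate by roughly a third, whereas arrest throughout would give a near plateau. Even the smaller effect accumulates over a month, although the lowest doses may be hard to distinguish from saline. Some enlargement of arrested cells could soften the early separation but is unlikely to match continued proliferation.

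The other concern is that sick mice which eat less can grow smaller tumours, mimicking direct arrest. That would generally require sustained, appreciable weight loss, which your twice-weekly weighing should reveal. With stable weights it is an unlikely explanation, although the top doses deserve attention given the new route.

Expect saline tumours to grow steadily and treated tumours to grow more slowly, perhaps nearly plateauing at the higher doses, with little or no regression. Any pauses and restarts between injections will be smoothed out by twice-weekly readings and caliper error. After the tenth injection, about 27 days after the first, growth should resume as the effect wears off, at roughly the rate of similarly sized controls, leaving a growth delay. Following the mice for another two or three weeks, within humane limits, would show that reversibility.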